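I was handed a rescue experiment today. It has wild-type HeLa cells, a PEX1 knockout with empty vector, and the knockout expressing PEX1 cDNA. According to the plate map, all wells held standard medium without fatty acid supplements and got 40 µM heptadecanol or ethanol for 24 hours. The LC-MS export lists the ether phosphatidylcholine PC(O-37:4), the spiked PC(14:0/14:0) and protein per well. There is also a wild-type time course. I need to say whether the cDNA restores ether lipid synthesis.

I should use the PC(O-37:4) data as they are and make the usual comparison of the three lines.

The word "rescue" made me pause, because PC can mislead when the rescuing agent is palmitate. That treatment pulls down ether PC labeling in wild type. In beta-oxidation mutants it leaves PC where it was, even as ether phosphatidylethanolamine (PE) comes almost all the way back. For such a plate I would need PE(O-39:7) as my main readout. This rescue is genetic, though, and no well received extra fatty acid. Either marker detects a synthesis defect under these conditions, so I have no reason to request another export.

1. I will look at the time course to confirm that the marker is strong and grows during labeling. That tells me it tracks incorporation in these cells.
2. For each well, I will calculate (PC(O-37:4) area / PC(14:0/14:0) area) × standard amount / mg protein. I will call the units arbitrary, since marker and standard need not respond equally.
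3. I will subtract each line's ethanol value from its heptadecanol value. This removes signal that would be there without the label.
4. I will check that the empty-vector knockout shows almost no synthesis. A sizable remainder would make me question the peak assignment or the line.
5. I will compare the cDNA line with the empty-vector line, then express it as a fraction of wild type, showing the replicate spread. The first comparison tells me whether it recovered, and the second tells me how far.

If the cDNA line rises clearly toward wild type, I will report rescue. I will describe the quantity as net incorporation over 24 hours. It says nothing about the cells' own fatty alcohol supply, because feeding heptadecanol bypasses FAR1.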